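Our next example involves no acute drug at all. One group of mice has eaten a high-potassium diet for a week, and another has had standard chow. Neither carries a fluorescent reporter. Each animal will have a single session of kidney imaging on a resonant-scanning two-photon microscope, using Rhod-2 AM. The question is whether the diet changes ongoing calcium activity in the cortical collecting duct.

This comparison depends above all on where you put the dye. Place it under the capsule and both groups will seem quiet, because it enters proximal tubules and scarcely labels the ducts. An anion transport inhibitor will not save you. We suspect the dye never gets there, although that is unproven.

So go in with a micropuncture pipette. Find distal segments by the late arrival of an intravenous green tracer, and infuse Rhod-2 AM gently into or alongside them at several places. Try 100–200 µM and a 30-minute wait, and pilot both. We do not know whether lumen or interstitium works better. Judge success by duct cytoplasm that is plainly brighter than in uninjected tissue, with fluid still moving past.

Now expect activity even on standard chow, with some cells peaking near three times their resting fluorescence. Peaks alone therefore say nothing about potassium. Record equal periods at about one frame per second, set F₀ between peaks, and compare peak frequency and mean background-subtracted F/F₀ across mice. Check silent cells with ATP, and measure luminal width, because diet can alter flow.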